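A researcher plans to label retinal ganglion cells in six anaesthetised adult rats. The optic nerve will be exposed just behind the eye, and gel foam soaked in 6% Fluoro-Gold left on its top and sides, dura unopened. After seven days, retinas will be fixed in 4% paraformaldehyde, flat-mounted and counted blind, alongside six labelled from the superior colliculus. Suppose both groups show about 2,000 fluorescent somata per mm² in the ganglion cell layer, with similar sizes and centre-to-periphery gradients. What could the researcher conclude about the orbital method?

A Fluoro-Gold molecule leaving the foam has two possible routes. It can cross the nerve sheath, enter an axon and travel the few millimetres to the soma, for which seven days is ample. Alternatively, it could diffuse through the sclera, but it would then face clearance by choroidal blood, the pigment epithelium and the outer retina. Any tracer arriving that way would also meet displaced amacrine cells, which make up roughly half the neurons in the ganglion cell layer. If this route mattered, you would expect excess small somata, counts well above 2,000 per mm², or a bright patch near the foam. Matching density, sizes and gradients argue strongly against it.

The ganglion cell, meanwhile, experiences a brief surgical disturbance and then days beside concentrated tracer. Injured axons also take up dye, so labelling alone does not prove that they are unharmed. However, severe injury this close to the eye would cause substantial cell loss by day seven, with debris and small labelled microglia. The matching counts and sizes make that unlikely, although subtle or later toxicity remains untested.

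The researcher can reasonably conclude that the orbital method labels essentially the same ganglion cell population as collicular application, about as completely, and most likely by retrograde transport, without cutting the nerve or opening its dura. Since nearly all rat ganglion cells project to the colliculus, that is a good benchmark. The method is a valid alternative for counting at seven days, while longer survival or normal function would need separate evidence.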